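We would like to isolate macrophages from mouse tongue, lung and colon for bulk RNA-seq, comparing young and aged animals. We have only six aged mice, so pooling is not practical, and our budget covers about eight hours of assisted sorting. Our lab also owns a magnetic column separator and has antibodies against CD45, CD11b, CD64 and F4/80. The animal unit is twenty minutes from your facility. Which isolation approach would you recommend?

I'd sort by FACS, since magnetic columns alone leave contaminants that could masquerade as aging effects. With six young controls, you have 36 samples at about 13 minutes each, so pilot the timing and tongue yield on spare young mice.

- Run three sessions, each with two young and two aged mice, transporting tissue on ice.
- Pre-enrich on CD45 columns only if the pilot runs too slowly. Avoid CD11b selection, which loses alveolar macrophages.
- Gate live CD45+ CD64+ F4/80+ singlets, adding Siglec-F alongside CD11b to separate alveolar from interstitial macrophages and exclude eosinophils. In tongue, also exclude EpCAM+ cells, because its Langerin+ dendritic cells are CD64-high and could contaminate this gate.
- Use a 100 µm nozzle and collect similar numbers, ideally 1,000 to 5,000 cells, directly into RLT Plus with beta-mercaptoethanol.

Freeze lysates immediately, then prepare all libraries together with a low-input kit.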